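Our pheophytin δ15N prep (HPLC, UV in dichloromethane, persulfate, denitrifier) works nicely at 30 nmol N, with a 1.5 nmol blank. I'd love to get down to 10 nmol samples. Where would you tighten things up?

I'd start with the HPLC and UV solvents, which tend to dominate the blank once the persulfate is clean. Your 1.5 nmol goes from 5% to 15% of the sample nitrogen, so getting it to about 0.5 nmol would preserve your present performance.

To see where it comes from, run triplicate blanks entering at each stage: bacteria alone, persulfate onward, UV onward, and a full procedure using HPLC eluent collected over your usual window. If the jump comes at the UV step, try less dichloromethane or another lot, and keep tubes away from ammonia sources. If it comes at HPLC, use a narrower column and avoid acetonitrile, amines and ammonium buffers in the final separation. Keep collecting whole peaks, since trimming can fractionate. If the bacteria dominate, purge longer and use less culture. Combust nonvolumetric glassware at 450 to 500 °C for four hours.

You may be able to skip the UV step and its dichloromethane, since strongly alkaline persulfate (0.05 M in 0.5 M NaOH) can digest even a vanadyl porphyrin standard on its own. That isn't established for natural pheophytin extracts, so compare splits with and without UV, and drop it only if blank-corrected yields and δ15N agree.

Recrystallize the persulfate two or three times, use low-nitrogen NaOH, and make the reagent fresh. Then try a third to a half of your current volume at the same concentration. Confirm the yield on a real sample, because carbon consumes most of the oxidant, and dry off the solvent completely for the same reason.

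Also ask what the mass spectrometer needs. Many systems do well with 5 to 10 nmol, but you may get only one injection, so spend as little as possible on the nitrate check and match the standards in amount and volume.

Validate with one pheophytin standard at 5, 10, 20 and 30 nmol, in triplicate with fixed reagent volumes. Plotting δ15N against 1/total N gives the blank-free value as the intercept, and the slope gives the blank's δ15N once you know its size.

If the blank won't fall, a stable one may still do. At 1.5 nmol, a 2‰ uncertainty in its δ15N contributes about 0.3‰ to a 10 nmol sample. If that is too much, settle at 15 to 20 nmol.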